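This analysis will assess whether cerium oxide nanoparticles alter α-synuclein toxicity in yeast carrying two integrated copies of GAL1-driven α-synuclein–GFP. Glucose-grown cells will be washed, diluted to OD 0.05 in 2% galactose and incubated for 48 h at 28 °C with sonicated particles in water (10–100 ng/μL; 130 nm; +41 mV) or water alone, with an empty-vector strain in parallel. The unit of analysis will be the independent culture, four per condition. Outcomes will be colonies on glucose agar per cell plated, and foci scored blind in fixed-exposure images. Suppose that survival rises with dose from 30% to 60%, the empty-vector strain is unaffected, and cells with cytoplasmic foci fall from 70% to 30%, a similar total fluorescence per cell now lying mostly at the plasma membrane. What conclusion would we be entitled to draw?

In this model, α-synuclein–GFP first reaches the plasma membrane and, at high expression, forms cytoplasmic foci and becomes toxic. Weaker GAL1 induction could therefore mimic protection, including the membrane pattern. It would also lower total fluorescence, however, because GFP reports the amount of the fusion protein. Fluorescence per cell is similar at fixed exposure, so reduced induction does not explain the result. The unaffected empty-vector strain also argues against a general improvement in growth or plating.

We would conclude that the nanoparticles reduce α-synuclein toxicity in yeast in a dose-dependent manner, roughly doubling survival, and shift the protein from cytoplasmic foci towards the plasma membrane without appreciably changing its abundance.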